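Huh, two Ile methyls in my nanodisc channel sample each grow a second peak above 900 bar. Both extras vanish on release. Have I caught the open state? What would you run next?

Possibly. You have evidence for a reversible second state in slow exchange, but nothing yet says it is open. The main rival is lipid gelling, which can split even buried methyls. Pure DMPC gels near that pressure at 40 to 45 °C, but a protein can disorder nearby lipids and delay gelling, so loaded discs might do so nearer 30 °C. The shift depends on the protein, so check your own sample. Local repacking or water entering a cavity could also split two methyls.

I'd run these in order:

1. Compare your channel sample's lipid proton 1Ds across the series, then repeat 10 °C warmer or cooler. If the extras appear as the chain signals collapse, and both onsets move by about 500 bar, the lipid is driving it. Retest in POPC or DOPC.
2. Titrate from 600 bar upwards in 100 to 150 bar steps and back, with a long recycle delay. Fit the log of each pair's volume ratio against pressure. Matching volume changes and midpoints support one shared transition, especially if both residues lie near the gate.
3. Add a known opener, or use an open mutant, at 1 bar. Peaks at the same new positions would be your best evidence, and stabilising the closed state should delay their appearance under pressure.
4. Run methyl ZZ exchange near equal populations, with mixing times of about 20 to 600 ms, to confirm the pairings and get rates. Missing cross-peaks may just mean exchange is too slow.

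If you already have an opener, do that experiment first.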